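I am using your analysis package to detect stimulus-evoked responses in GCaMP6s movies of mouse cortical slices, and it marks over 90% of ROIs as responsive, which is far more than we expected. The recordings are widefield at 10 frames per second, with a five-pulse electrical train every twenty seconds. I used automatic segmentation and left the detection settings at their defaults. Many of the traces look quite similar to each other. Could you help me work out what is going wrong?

My best bet is that a shared signal is contaminating your ROIs. Widefield collects neuropil and out-of-focus fluorescence, so silent cells inherit the surrounding response. Move a few ROIs onto areas without somata. If those also pass, the detector is picking up background.

Subtract the signal from a surrounding annulus, excluding other cells. Start with a coefficient of 0.7, although widefield often needs nearer 1, and reduce it if stimulus-locked dips appear. Then require a response above three baseline standard deviations within about a second of the train, on at least half the trials. Run the same test at sham times late in each interval to estimate false positives, and check that accepted cells stand out in a response-minus-baseline image.

The next possibility is that you really are recruiting nearly everything. If distinct somata still respond everywhere after correction, run a current series and work near half maximum. An abrupt jump in responders suggests network bursts, which may need less current than monosynaptic spiking. In that case, if you want monosynaptically driven cells, keep the current up and try about 4 mM each of calcium and magnesium, checking that the bursts vanish while the early field potential is preserved. Responses surviving 10 µM NBQX plus 50 µM D-APV suggest direct electrical activation, so lower the current or move the electrode farther away.

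Finally, look for movement or a stimulus artefact. Movement gives paired bright and dark edges in the difference image and needs registration. An artefact ends with the train, whereas GCaMP6s decays over a second or more, so exclude those frames.

If somata remain inseparable from background, report regional responses or use sparser labelling or two-photon imaging.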